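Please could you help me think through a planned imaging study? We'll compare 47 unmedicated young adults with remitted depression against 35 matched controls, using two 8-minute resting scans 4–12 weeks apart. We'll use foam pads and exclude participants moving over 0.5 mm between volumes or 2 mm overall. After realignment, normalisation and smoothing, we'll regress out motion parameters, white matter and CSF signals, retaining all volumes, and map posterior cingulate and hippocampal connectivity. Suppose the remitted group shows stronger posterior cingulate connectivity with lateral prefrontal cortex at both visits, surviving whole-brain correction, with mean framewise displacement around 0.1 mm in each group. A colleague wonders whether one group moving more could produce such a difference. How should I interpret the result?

You can reasonably interpret this as a stable group difference in connectivity associated with remitted depression, and motion is an unlikely explanation. Your colleague's account requires one group to move appreciably more, yet displacement is low and matched at about 0.1 mm. Retaining every volume leaves some artefact, but your exclusion limits remove large jerks, nuisance regression reduces the remainder, and both groups should share what is left. Report the displacement values for each visit to make that clear.

The result suggests stronger coupling between default mode and lateral prefrontal control regions that persists over weeks without current medication. Whether it preceded the depression or followed it remains open.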